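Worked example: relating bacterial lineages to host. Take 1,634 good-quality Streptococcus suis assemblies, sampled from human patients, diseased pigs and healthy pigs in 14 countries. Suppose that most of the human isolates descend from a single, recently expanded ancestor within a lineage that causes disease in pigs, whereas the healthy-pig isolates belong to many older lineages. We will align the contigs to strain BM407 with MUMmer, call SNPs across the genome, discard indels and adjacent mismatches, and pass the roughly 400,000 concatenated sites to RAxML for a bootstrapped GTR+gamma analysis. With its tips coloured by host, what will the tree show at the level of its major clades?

Descendants of a recently expanded ancestor have had little time to accumulate differences, whereas old lineages have accumulated many. Roughly 400,000 variable sites should capture that contrast easily, unless the method systematically obscures it.

One concern is that the genomes are not equally close to the reference. BM407 is a human disease isolate, so its relatives will align almost completely, while divergent healthy-pig genomes will lose more sequence and more adjacent mismatches. This error does not cancel between groups. It preferentially shortens the divergent branches, especially if unaligned positions are filled with reference bases instead of being coded as missing. To change the broad picture, however, it would have to erase most of the differences between old lineages. These should retain thousands to tens of thousands of SNPs, as a rough estimate, far more than separate members of a recent expansion.

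Recombination is also common in S. suis, and a concatenated analysis treats imported segments as though they shared one history. This can distort the deep branching order even where bootstrap support is high. It would have to replace much of the genome in many human isolates to disperse their clade, which is unlikely over a short expansion. Finally, using only variable sites without an ascertainment correction inflates branch lengths, and not necessarily uniformly, but it is unlikely to break up such a strongly marked group.

The tree should therefore show most human isolates in one compact, well-supported clade with short branches, nested within a broader group rich in diseased-pig isolates. Some pig isolates may fall inside that clade, and the remaining human isolates will lie elsewhere. Healthy-pig isolates will be spread over many deeply separated clades with long branches. This overall pattern should be reliable, although the exact branch lengths and the order of the deepest splits will be less so.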